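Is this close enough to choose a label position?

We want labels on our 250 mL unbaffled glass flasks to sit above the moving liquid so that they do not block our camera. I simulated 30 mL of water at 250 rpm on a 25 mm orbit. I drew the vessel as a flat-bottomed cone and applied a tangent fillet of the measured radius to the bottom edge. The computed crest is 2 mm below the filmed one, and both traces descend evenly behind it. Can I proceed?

Rejecting this model because its crest is low would waste a good result. There is a geometric fault that makes simulated liquid ride low, but it arises when a base arc stops at 90° and meets an inward-leaning cone at a kink. That small defect can take up to about 15 mm off the crest and tail, and it tends to leave a shoulder at the height of the seam.

Your tangent fillet already carries the curve smoothly into the cone, so there is no such seam to repair. The even descent fits with that, and a crest anywhere from matching to about 3 mm low is normal for a smooth model under your conditions.

Go ahead with the ordinary reading. Take the height where liquid fraction crosses 0.5, confirm that the outline stabilises as you sample from about 0.05 to 1 mm inside the wall, and check that the leading edge lines up too. There is no reason to tune contact angle or surface tension to close the gap. Put the labels above the filmed crest, with some room for variation between flasks.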